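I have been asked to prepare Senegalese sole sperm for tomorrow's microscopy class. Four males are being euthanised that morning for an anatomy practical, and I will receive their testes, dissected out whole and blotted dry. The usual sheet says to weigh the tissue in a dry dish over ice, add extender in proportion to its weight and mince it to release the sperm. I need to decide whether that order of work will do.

I will follow the sheet, weighing first and adding extender afterwards. With sole, I would normally want extender waiting in the syringe, because stripping brings urine out with the milt and the sperm deteriorate within minutes. These cells, however, come from intact, dissected testes and never pass through the pore, so they meet no urine. A brief weighing gives me the right extender volume without that risk. I will keep the tissue cold and away from seawater, mince it promptly and check motility before the students arrive.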